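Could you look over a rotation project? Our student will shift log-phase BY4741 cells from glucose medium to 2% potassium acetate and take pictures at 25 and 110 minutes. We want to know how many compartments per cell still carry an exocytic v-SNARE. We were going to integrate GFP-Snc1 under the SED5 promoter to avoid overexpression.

Keep the promoter and the schedule, but change the protein to Snc2. In these conditions GFP-Snc1 rapidly becomes a diffuse glow in almost every cell, which would persuade your student that hardly any such compartments remain. GFP-Snc2 expressed the same way stays bright on a few enlarged puncta.

Integrate a single GFP at the N-terminus of Snc2 at its own locus, and add Drs2-3xmCherry to confirm that the spots overlap the trans-Golgi network. Have the student count those spots at both times and report them as Snc2-positive compartments.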